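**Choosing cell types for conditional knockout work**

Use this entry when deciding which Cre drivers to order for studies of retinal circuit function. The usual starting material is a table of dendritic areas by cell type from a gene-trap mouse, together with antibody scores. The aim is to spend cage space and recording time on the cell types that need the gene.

These tables come from animals whose gene is interrupted by a cassette, and from images that may sample only part of each cell. Both can yield false negatives. OFF starburst cells look normal in the Sema6a LacZ trap and can stain negative, yet they express Sema6A and lose almost half their arbor area by two weeks when it is deleted. Other traps must be validated individually.

1. **Obtain a germline deletion before excluding a cell type.** Strong defects in neighboring cells do not show that a trap removes all function.
2. **Blot homozygotes with a validated antibody and a positive control.** This verifies protein loss.
3. **Compare both homozygous mutants with wild types, matching age, background and labeling.** These factors could themselves create a discrepancy, and have not been excluded even for Sema6a.
4. **Image entire cell bodies.** Signal can lie toward the dendrites.
5. **Check several ages by tagged allele or single-cell RNA sequencing.** Both pick up Sema6a expression in OFF cells.

Order drivers for the cell types affected by the deletion, including any the trap spares.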